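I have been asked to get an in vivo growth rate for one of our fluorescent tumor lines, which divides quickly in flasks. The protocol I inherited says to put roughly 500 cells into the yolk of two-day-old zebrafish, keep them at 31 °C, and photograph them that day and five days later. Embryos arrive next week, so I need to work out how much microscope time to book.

I need the microscope every day. Two photographs cannot distinguish cells that never grew from cells that multiplied and were then cleared. B16 melanoma, for instance, can gain roughly two thirds in three days before collapsing when the fish are five to six days old. I can't assume my line will peak, though. Experience varies between labs, and yolk tumors may climb, idle, or dwindle throughout.

I also need a second site, since failure in yolk says little about growth elsewhere. I'll inject the same suspension into the perivitelline space of siblings, also at 31 °C.

For each fish, I'll multiply area by mean intensity for every deposit and add these up to get B, after confirming that B scales with injected cell number. I'll plot percent of baseline against both fish age and graft age.

One fitted rate would blend division with loss. If there is a peak, I'll lock in that day and report B(peak)/B(0) and B(final)/B(peak). Without one, B(final)/B(0) will do. Should burden fall, I'll try a tolerated dose of dexamethasone against vehicle. Rescue would suggest rejection without identifying the cells responsible.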